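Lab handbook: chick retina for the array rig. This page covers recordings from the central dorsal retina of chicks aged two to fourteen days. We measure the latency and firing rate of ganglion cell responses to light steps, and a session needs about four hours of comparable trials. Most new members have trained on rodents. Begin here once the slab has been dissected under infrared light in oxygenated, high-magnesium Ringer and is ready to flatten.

1. **Watch for folds while flattening the slab on filter paper.** Injured spots can ignite spreading depression, a depolarising wave that suppresses responses across the preparation.
2. **After isolating the retina, cut 2–3 mm from an area that never folded.** Go smaller whenever necessary, since extra area is worthless if it silences the rest.
3. **Round off every corner before transfer.** This is the key departure from rodent practice. The corners of a square tend to start waves, and magnesium does not reliably stop them.
4. **Draw the orientation.** Notches and relief slits add injuries.
5. **Transfer by spoon, steadying the margin, then trim the gripped tissue smoothly.** Crushed edges can also start waves.
6. **Mount ganglion cells down, wick dry and immediately cover with Ringer.** Allow about 30 minutes for attachment, and perfuse at 37 °C with normal magnesium.
7. **Repeat test flashes and look for a travelling milky front.** Rounding is based on observation, with no measured effect size, so verify each piece. Trace any wave to its origin and fix that fault next time.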